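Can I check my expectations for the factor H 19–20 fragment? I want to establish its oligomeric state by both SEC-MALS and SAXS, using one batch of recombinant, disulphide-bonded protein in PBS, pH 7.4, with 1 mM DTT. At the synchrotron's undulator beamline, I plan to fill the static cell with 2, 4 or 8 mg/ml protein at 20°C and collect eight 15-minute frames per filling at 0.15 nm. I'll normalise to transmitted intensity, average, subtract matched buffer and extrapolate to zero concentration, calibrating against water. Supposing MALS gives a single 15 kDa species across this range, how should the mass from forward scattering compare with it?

Forward scattering divided by mass concentration gives the weight-average mass of whatever is in the beam during the measurement. With water calibration it should normally agree with MALS to roughly 10–20%, provided the protein stays unchanged. But X-rays also split water into radicals, which attack side chains and disulphides and cross-link protein, so I'd want to check the dose.

Eight 15-minute frames make two hours on the same stationary sample. An unattenuated undulator beam delivers very roughly a kilogray per second or more, and many proteins start aggregating after a few kilograys or less. You would be in the megagray range. Could the DTT save you? It scavenges some radicals, but 1 mM would be overwhelmed at that dose, and it may itself reduce the disulphides that hold these two domains together.

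So I wouldn't expect your average to give 15 kDa. Most likely you'd see a low-angle upturn, an inflated radius of gyration and a mass that is too high, perhaps with deposits on the windows. Converting just a tenth of the protein to decamers would nearly double the apparent mass. Buffer subtraction and transmission normalisation won't remove that, and extrapolating to zero concentration won't either, since every filling is damaged. Even the first frame would be far too long to serve as an undamaged reference.

I'd flow the sample or use SEC-SAXS, take frames of about a second or less, and attenuate if needed. Compare successive frames and average only those with no drift in forward scattering or radius of gyration. I'd also replace the DTT with a few percent glycerol in both sample and buffer. If you meant 15 seconds, the risk is much smaller, but the frame comparison is still needed.

Collected that way, SAXS should give about 15 kDa, consistent with a monomer. A higher mass from the two-hour protocol would not be evidence of native oligomers.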